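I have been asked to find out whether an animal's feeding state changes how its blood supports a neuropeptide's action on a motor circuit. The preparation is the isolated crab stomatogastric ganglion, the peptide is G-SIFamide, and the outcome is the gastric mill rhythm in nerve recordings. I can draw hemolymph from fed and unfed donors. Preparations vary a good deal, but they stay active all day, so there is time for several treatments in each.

My instinct is to make each ganglion its own control, but that would fail. A single application of this peptide in hemolymph largely removes the gastric mill response for hours, despite washing. Whatever came second would look weak, and balancing the order would shrink the real difference. I would not even notice, since the pyloric rhythm would still speed up. Bracketing with 1 μM peptide in saline would not help either, as it seldom starts the rhythm anyway.

So each ganglion gets one hemolymph type, assigned at random.

1. I will bleed donors either an hour after feeding or after at least 24 hours without food, and keep the fresh hemolymph chilled.
2. I will surround the desheathed ganglion with a 300–500 μL petroleum jelly well, cut the descending inputs, and wait 30 minutes. Each solution change takes three exchanges, controls included, so that warming is matched.
3. I will record 15 minutes in saline and 15 in saline with 1 μM peptide, which is safe to give first.
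4. I will superfuse saline for 60–90 minutes.
5. I will record 15 minutes in hemolymph alone, then go straight to 15 minutes in the same hemolymph with freshly added 1 μM peptide.

Nothing later enters the main comparison. A 10 μM saline benchmark also desensitizes, so it needs its own ganglia.

My marker will be inferior cardiac (IC) bursts lasting a second or longer, with pyloric interruptions and coordinated lateral gastric, anterior median, and dorsal gastric activity. Dorsal gastric timing is too variable for me to insist on alternation. After dropping the first minute, I will call each of four 200-second segments rhythmic, irregular, or nonrhythmic.

Segments from one ganglion are correlated, so each ganglion contributes one rhythmic fraction and one count of long IC bursts. The feeding effect is less established than the desensitization, so I will report confidence intervals.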